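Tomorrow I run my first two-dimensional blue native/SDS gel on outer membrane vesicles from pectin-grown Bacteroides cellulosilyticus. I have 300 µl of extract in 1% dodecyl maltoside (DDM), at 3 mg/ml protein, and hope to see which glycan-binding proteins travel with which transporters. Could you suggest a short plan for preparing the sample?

Most people clarify, add dye and load, but vesicle extracts can then smear and conceal complexes, possibly because dissolved lipid survives the spin. Wash yours first. Dilute 150 µl with 1.35 ml of cold native buffer containing 0.5% DDM, then return it to 150 µl on a 100 kDa regenerated cellulose ultrafilter. Avoid tighter membranes, which concentrate the detergent. Recheck the protein concentration and add Coomassie just before loading. Evidence for this is limited, so run an equal amount of unwashed protein and see which gives sharper, vertically aligned spots.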